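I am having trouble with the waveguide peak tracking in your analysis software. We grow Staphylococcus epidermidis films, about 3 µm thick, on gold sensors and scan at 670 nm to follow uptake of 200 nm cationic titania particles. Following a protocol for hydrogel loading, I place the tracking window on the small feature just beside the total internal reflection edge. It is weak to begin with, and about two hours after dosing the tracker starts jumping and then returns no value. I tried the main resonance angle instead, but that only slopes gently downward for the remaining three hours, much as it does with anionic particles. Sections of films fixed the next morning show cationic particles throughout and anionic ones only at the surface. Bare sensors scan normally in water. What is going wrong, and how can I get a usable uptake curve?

Track the reflectivity at the bottom of the main dip instead. Your titania scatters strongly at 670 nm, most likely broadening the already weak waveguide feature until the tracker has nothing to find. Clear hydrogels suffer much less from this. Near the gold, that same scattering should make the main dip shallower.

Overlay raw scans from before dosing through the failure. If the feature flattens, no tracker setting will recover it. If it has left the window, widen or move the window and reprocess.

The main resonance senses only the bottom few hundred nanometres. Loosening of the film there can lower the angle for hours whether or not particles penetrate, masking their arrival.

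For a usable curve:

- Export your existing scans without rescaling them, fit each dip locally, and plot minimum reflectivity minus its predose value against time.
- Compare with anionic and undosed films, looking for a sustained rise with the cationic particles alone.
- As a fallback, plot mean intensity in a fixed angular band around the reflection edge, though growth and surface deposits also contribute.
- Calibrate against films sectioned at roughly 1, 2 and 5 hours, or titanium measured by ICP, before calling either signal uptake, since film restructuring can change both.

Next time, record full scans for 24 hours or more. A late angle rise above baseline supports accumulation at the base. If the main dip also washes out, try a five to tenfold lower dose and a longer wavelength if available. If the signal remains poor, use confocal stacks with labelled particles.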